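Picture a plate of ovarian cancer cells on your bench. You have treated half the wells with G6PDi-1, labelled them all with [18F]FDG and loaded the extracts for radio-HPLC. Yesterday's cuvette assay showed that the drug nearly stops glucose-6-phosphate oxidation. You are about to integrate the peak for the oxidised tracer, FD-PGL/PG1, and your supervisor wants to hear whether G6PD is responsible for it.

That peak comes from a fluorinated sugar, whose response to a drug need not follow that of the natural one. You are waiting for it to fall, yet G6PDi-1 or DHEA can push it up, along with uptake. Take away the G6PD protein, though, and most of the peak can disappear, while taking away the other candidate, H6PD, does very little. Why would the drugs differ? Their action may depend on the substrate, or they may change tracer supply or product clearance.

So go back to your cuvettes and run FDG-6-phosphate beside glucose-6-phosphate, each with and without inhibitor, watching NADPH form at 340 nanometres. Then do the experiment that answers your supervisor. Knock down G6PD in one culture and H6PD in another, wait about three days, and blot for both. Label for an hour in physiological glucose and compare with control cells. You may name an enzyme only when its loss brings the peak down.

We have few replicates behind this picture, and not every laboratory sees it. Test it in your own cells.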